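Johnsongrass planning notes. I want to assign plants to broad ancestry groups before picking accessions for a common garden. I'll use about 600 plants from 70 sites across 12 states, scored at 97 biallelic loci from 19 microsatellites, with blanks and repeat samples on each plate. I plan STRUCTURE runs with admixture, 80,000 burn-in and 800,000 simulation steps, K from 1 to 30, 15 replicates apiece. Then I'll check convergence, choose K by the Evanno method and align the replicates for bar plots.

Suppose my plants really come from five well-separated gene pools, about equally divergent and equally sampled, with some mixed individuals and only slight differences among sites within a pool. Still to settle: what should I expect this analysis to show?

I'll start with whether stopping at 30 clusters could hide anything, given that there are 70 sites. It could if most sites were distinct populations, in which case the likelihood might still be climbing at the limit. Here, sites within a pool differ only slightly, so the large gains in fit should end at five. Delta K is calculated from neighbouring values of K, so extending the search to 70 wouldn't alter its value there. A ceiling of 30 leaves plenty of room.

Next I wonder about the Evanno method's tendency to choose two clusters. It picks out the strongest level of structure, which causes trouble when pools nest within a deeper split or are sampled very unevenly. These five are about equally divergent and equally sampled, so no two-way division is favoured. Each added cluster should improve the fit substantially until the fifth, leaving a sharp bend there.

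I also notice that the 97 scored loci aren't independent, since they are bands from 19 microsatellites in a tetraploid. That can make ancestry proportions look too precise and encourage minor extra clusters. To change the broad grouping, though, it would have to rival the differences among pools, which is unlikely with good separation and roughly 120 plants in each.

So I expect a clear delta K peak at K = 5, with the log probability rising steeply to that point and then levelling off or becoming noisier. The aligned bar plots should show five consistent blocks, with most plants assigned mainly to one and the mixed individuals split between colours. Runs below five may merge different pools in different replicates, while those above five should mostly add small or unstable subdivisions. I'd go ahead as planned and choose high-membership accessions from several sites in each of the five groups.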